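What does a filter fail to collect? In seawater, the smallest microbes can pass through a sterilising membrane, so the community gathered on it is skewed toward bigger cells. Catching the escapees on a finer filter shows what was missed. More generally, a fraction chosen by physical behaviour need not represent the sample.

**Exercise**

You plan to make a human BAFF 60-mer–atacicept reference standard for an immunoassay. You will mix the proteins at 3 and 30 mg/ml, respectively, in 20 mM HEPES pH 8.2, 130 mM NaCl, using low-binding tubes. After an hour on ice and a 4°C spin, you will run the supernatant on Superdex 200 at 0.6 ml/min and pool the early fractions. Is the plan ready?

**Solution**

One fraction is abandoned without being examined, and any target that favours it will silently vanish from the product. The supernatant matches the cells on the membrane, and the pellet matches those that escape. The filter misses a minority, however, whereas this spin removes essentially all the complex. Your pool would contain almost no standard, so the plan needs changing.

The relevant fact cannot be deduced from the analogy, and its mechanism is unknown. BAFF 60-mer with excess atacicept precipitates on ice, looking irreversibly crosslinked, yet dissolves into coated particles at room temperature.

Verify this by chilling and rewarming an aliquot. After the cold spin, retain the pellet and check the supernatant for BAFF. Redissolve the pellet in the same buffer at room temperature, and have the column, buffer and collector at that temperature. Keep the early fractions off ice, and confirm both proteins by SDS-PAGE.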